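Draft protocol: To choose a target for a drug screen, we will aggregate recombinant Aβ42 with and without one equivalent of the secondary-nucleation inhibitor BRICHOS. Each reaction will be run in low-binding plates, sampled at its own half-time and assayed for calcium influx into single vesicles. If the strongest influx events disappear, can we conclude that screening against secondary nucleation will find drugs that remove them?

Comments: Delayed aggregation is the obvious worry, but sampling at each reaction's own half-time covers that.

My concern is that one inhibitor identifies the pathway, although the signal depends on several steps. Interference with any of them looks like a hit on the intended one. Endocytosis inhibitors, for example, can inexplicably reduce DNA particles' attachment to cells, exaggerating the apparent block of entry.

Your oligomers must both form and act, and lost action would be read as lost formation, aiming the screen at the wrong step. BRICHOS in fact neutralises the strong population, which is mainly primary, and only partly reduces the weak, secondary one. Disappearance exceeds what slower secondary nucleation explains, so before choosing:

1. Time each population against fibril mass. A substantial earlier rise suggests primary origin.
2. Add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should dominate.
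3. Repeat with a chemically unrelated secondary-nucleation inhibitor, which should spare the strong population.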